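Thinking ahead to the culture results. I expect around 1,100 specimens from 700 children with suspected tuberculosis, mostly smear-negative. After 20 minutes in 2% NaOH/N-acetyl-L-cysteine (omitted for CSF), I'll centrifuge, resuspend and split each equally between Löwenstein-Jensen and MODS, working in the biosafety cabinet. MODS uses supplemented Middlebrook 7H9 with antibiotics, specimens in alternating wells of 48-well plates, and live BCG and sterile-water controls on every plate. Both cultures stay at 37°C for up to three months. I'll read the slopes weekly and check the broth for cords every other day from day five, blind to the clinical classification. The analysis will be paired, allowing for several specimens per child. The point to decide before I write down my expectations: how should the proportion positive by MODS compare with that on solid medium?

MODS was developed largely on adult sputum, which often contains enough bacilli to tolerate losses during processing. Children's specimens frequently contain very few, so alkali treatment and splitting can leave an aliquot with no viable organisms. Both cultures receive the same processed material, however, and equal shares give neither an inoculum advantage. These losses should lower both yields and produce discordant pairs in both directions. To reverse the usual ranking, broth would have to recover scarce, injured bacilli less well than egg medium, whereas it generally recovers them better. Cording depends on the organism's growth rather than the starting load, so sparse inocula mainly delay detection, which the long incubation accommodates provided the plates stay sealed against drying.

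Transfer between wells also deserves consideration, because live BCG forms cords and would count selectively in favour of MODS. With few true positives, small numbers matter. As a rough illustration, if 10% of specimens were positive on slopes and broth recovered a fifth more, the advantage would be about 22 specimens. Explaining that entirely by transfer would require false positives in about 2% of all specimens. Alternating wells, cabinet handling and reading through closed plates make that rate unlikely, and most neighbouring specimens will contain few or no bacilli. The water wells would also be expected to reveal a problem of that size across the study, although they cannot exclude an isolated event. Identifying MODS-only isolates, particularly those near a positive well, would address the remaining doubt about BCG.

The expectation to record is that MODS will be positive in a modestly higher proportion of specimens and children than Löwenstein-Jensen. Both yields will be low, with MODS-only positives outnumbering slope-only positives. MODS should also turn positive sooner, roughly in one to two weeks compared with three to six on solid medium.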